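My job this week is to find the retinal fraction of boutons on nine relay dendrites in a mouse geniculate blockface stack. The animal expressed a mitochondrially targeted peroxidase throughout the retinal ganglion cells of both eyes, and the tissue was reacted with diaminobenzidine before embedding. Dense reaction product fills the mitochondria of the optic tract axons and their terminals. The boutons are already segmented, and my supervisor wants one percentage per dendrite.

Could interneuron dendritic terminals slip into my count? That risk arises when retinal identity is inferred from size and pale mitochondria, which those terminals can share. Reports on that overlap are mixed, so in unlabeled tissue I would check for it by looking for incoming synapses and interneuron parents. Here, though, the peroxidase marks retinal terminals directly, and geniculate interneurons do not express it. The extra screening is unnecessary. I'll count boutons containing reaction product, divide by all boutons on each dendrite, and send the percentages.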